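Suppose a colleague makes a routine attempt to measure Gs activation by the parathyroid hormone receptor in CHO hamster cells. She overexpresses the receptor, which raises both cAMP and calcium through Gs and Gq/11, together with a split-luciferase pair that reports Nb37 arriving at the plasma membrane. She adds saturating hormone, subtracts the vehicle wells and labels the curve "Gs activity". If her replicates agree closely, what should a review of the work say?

The review should ask for one more condition before accepting that label. In HEK293 cells overexpressing certain receptors that couple to both pathways, Nb37 also reports a Gq/11-dependent signal, which inflates the apparent Gs response. In her hamster cells this is a risk to be tested. Close replicates and vehicle subtraction cannot exclude it, since the agonist would evoke the extra signal in every stimulated well.

She should give half the wells the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes at 37 °C and leave it on during measurement. The other half get 0.1% DMSO. A known Gq/11 response, such as this receptor's calcium rise, will show whether the inhibitor works. After normalising each well to baseline and subtracting vehicle, she should compare the entire curves, because the extra signal can be early and brief.

If the curves match, her original approach stands for this condition. If they differ, she should report both and use the inhibited curve as her Gs estimate, noting that it also lacks any real influence of Gq/11 on Gs.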